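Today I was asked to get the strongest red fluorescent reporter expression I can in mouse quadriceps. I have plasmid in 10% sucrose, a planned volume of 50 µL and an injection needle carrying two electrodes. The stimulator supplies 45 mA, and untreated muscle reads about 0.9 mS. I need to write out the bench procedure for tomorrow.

I am tempted to let the DNA soak in, but my extra field depends on conductance staying low, and even this volume won't hold it down. I should expect the advantage to be gone in five minutes, and about half my expression to go with the first minute.

So I'll arm first, inject and fire straight away. Baseline needs 45 mA/0.9 mS = 50 V, so I'll allow about 100 V. The timing evidence is slim, so I'll note each delay and verify that I/V is below 0.9 mS during the pulse.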